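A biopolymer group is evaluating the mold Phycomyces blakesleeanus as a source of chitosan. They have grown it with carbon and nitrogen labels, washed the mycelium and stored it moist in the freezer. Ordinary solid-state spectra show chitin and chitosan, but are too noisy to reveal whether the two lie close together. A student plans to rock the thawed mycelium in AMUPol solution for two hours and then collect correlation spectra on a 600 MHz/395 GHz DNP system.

**Question 1. Which part of the plan most threatens the result, and how much could it cost?**

Rocking is the weak point. It wets the hyphae, yet it can leave the wall with no enhancement, and extending it to two days need not help. The likely explanation is that the radical needs mechanical help to approach the compact, partly water-repelling polymers. Grinding in the solution can provide an enhancement of roughly 30. Since noise-limited averaging time varies as 1/ε², forfeiting that gain would stretch a one-hour spectrum to about 900 hours.

**Question 2. How should the student prepare the sample?**

She should start with newly made 10 mM AMUPol in a 60:30:10 mixture, by volume, of d8-glycerol, D2O and H2O. She adds 50 µL to about 5 mg of the damp mycelium and grinds it thoroughly with a mortar and pestle for 10–15 minutes. A quick knead is no replacement. She then transfers about 3 mg, kept well hydrated, to a 3.2 mm sapphire rotor and brings it to about 100 K. If she fears that the cells will reduce the radical, she should wash well and grind cold before considering a shorter grind. Conventional spectra taken before and after will help show whether grinding has altered the wall.

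**Question 3. How can she tell that the sample is ready for long experiments?**

She collects carbon cross-polarization spectra with and without microwaves, changing nothing else, and computes ε = I(on)/I(off) for the anomeric signals at 99–105 ppm. Glycerol is unsuitable because it can be polarized while the wall is not. She also measures the anomeric buildup time. Values near 30 and 3–5 seconds suggest well-distributed radical. A low wall ratio, particularly with sluggish buildup or strong solvent enhancement, means she should grind again. No enhancement anywhere directs her to the radical or microwaves. Experience with different fungi is sparse, so the grinding time and targets are starting points, and her own readings should set the schedule.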